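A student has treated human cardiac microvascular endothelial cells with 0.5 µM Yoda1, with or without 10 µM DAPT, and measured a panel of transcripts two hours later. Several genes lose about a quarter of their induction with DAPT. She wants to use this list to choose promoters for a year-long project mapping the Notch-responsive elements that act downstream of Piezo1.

**Is the list ready for choosing promoters?**

No. DAPT at 10 µM can cut Yoda1-evoked calcium entry by roughly 30%, which could shrink these responses without involving Notch.

**What should she measure first?**

She should record calcium with identical doses and timing, because evidence for that figure is limited. Using background-corrected response areas, the fractional loss is 1 − (DAPT area / vehicle area).

**Which promoters deserve the investment?**

She should favour genes whose induction also falls with 5 µM GI254023X, an ADAM10 inhibitor, after confirming that it blocks Notch1 cleavage while sparing calcium entry.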